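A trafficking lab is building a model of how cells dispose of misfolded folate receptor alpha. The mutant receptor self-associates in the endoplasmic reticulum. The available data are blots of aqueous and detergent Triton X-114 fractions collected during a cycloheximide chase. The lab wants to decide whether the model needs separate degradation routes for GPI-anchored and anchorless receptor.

Consider what feeds each band. Let E be receptor with an exposed anchor, H receptor with an anchor hidden by aggregation, and U anchorless receptor. Ideally, native detergent signal is E and aqueous signal is H + U. Changes in aggregation could therefore mimic turnover of an anchorless pool even when U is zero.

To convert H into E, treat whole lysate from each time point with 3 M guanidine hydrochloride for 45 minutes before fractionating. Dilute with Triton X-114 buffer to around 0.5 M and separate at 37°C, saving the aqueous phase for blotting.

Confirming the anchor takes PIPLC, which can be ineffective in that much guanidine. Retaining just 50 µL of detergent phase and adding 550 µL of 0.1% Triton X-114 cuts the concentration twelvefold. Chill to clear, incubate with or without 8 U enzyme for 2.5 hours at room temperature, and fractionate again.

If the aqueous pool moves into detergent and is PIPLC-sensitive, it does not justify an anchorless route. Hidden lipid remains an inference and the assay is qualitative, so avoid fitting pool sizes from these bands.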